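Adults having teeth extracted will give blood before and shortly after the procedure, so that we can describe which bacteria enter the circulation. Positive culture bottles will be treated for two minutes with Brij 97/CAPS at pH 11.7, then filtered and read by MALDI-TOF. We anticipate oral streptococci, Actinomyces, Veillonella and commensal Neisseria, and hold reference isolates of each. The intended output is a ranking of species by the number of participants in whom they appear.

Each direct identification arises after an organism has grown, stayed intact in alkaline detergent and remained on a membrane. Simply ranking those identifications could therefore confuse rarity with buffer sensitivity. Neisseria meningitidis is often missed, and thick-walled Cutibacterium acnes can be missed altogether, reportedly through lysis and loss at filtration. Evidence is slight and inconsistent across laboratories, and wall structure cannot tell us which oral species are vulnerable.

Before enrolment, we will verify colony identification for every target species and test each in seeded blood bottles alongside Escherichia coli. Persistent failures will be examined by exposing equal blood-free aliquots to buffer or saline, filtering, and comparing spectra. Relative recovery will be B/S, where B and S are the cells retained after buffer and saline. Counts will be microscopic, so that dead but identifiable cells are included. Failure confined to buffer will require a different, validated preparation, because harsher extraction cannot replace missing cells.

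The final ranking will use aerobic and anaerobic subcultures of untreated broth, with direct agreement reported separately for every species.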